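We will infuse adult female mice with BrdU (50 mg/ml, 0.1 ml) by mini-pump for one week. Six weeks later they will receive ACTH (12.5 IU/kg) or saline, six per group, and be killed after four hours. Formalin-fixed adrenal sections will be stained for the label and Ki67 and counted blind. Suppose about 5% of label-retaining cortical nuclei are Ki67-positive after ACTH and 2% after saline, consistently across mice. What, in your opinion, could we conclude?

The first thing I would consider is whether BrdU changes the cells it marks. It can slow proliferation, and your 5 mg over a week is roughly 30 mg/kg per day, an ordinary labelling dose. Both groups carry the same label, however, so toxicity alone cannot create the difference. To mislead you about its direction, BrdU would have to confer an ACTH response that normal cells lack, which is unlikely. Some blunting is more plausible, and would affect only the size of the response.

Four hours is also short. A deeply quiescent cell generally needs considerably longer to reach S phase, but Ki67 can become detectable in G1, so cells already poised to cycle could cross the staining threshold in that time. Nor is there time for enough division or migration to turn 2% into 5%. The timing therefore leaves the comparison intact, although it does not show that those cells go on to divide.

The remaining question is what label retention identifies. The adrenal cortex turns over slowly, so after six weeks the labelled population will include differentiated descendants of cells that divided during the infusion, as well as any slowly cycling progenitors. These descendants could easily be the majority. That matters for a claim about stem cells, but not for one about label-retaining cells.

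I would conclude that acute ACTH raises Ki67 expression among label-retaining cortical cells about 2.5-fold, or three percentage points, within four hours. The likeliest reading is that a small subset of cells that replicated their DNA six to seven weeks earlier, and have divided little since, remains able to cycle and is stimulated by ACTH treatment. This is compatible with a reserve progenitor population without establishing one. Recording where the double-positive nuclei lie, and scoring Ki67 in unlabelled neighbours, would show whether the response is localised or preferential.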